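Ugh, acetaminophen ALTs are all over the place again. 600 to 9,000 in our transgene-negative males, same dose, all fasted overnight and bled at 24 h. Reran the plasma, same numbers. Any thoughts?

With the assay accounted for, I'd check delivery and fast timing first, then genetic background.

1. Delivery may vary because acetaminophen crystallises as it cools and intraperitoneal injections sometimes hit gut. Make it fresh at about 15 mg/mL in warm saline, keep it near 37°C, and check ALT against injection order.
2. Glutathione depends on fast length and time of day. Fix the fast at, say, 15 hours in clean cages, dose within one hour, and return food at a set time.
3. Even a line supplied as C57BL/6J may be segregating N or other ancestry, and N mice are more susceptible to acetaminophen. Being transgene-negative doesn't remove that variation. Plot ALT by litter and sire, and genotype each mouse for the B6J Nnt deletion. An intact allele rules out pure B6J, though Nnt itself may not be the cause. Follow with a strain and substrain SNP panel, since Nnt alone can't exclude mixing. If mixed, backcross and compare littermates meanwhile.
4. Age, fighting and chilling add scatter, so use unwounded males of 8 to 12 weeks at a steady temperature.

Check necrosis on H&E from these livers too, as ALT can already be falling at 24 hours. Next time, add a 6 to 12 hour bleed and dose five or six purchased wild-type B6J males alongside yours. If they're tight and yours scatter, it's the colony. If both scatter, it's the procedure.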